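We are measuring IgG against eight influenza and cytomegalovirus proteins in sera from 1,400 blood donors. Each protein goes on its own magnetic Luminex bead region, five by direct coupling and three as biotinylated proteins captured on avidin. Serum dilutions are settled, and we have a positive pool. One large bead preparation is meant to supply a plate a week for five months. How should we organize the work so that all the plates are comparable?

In the linear range, fluorescence is roughly antibody concentration × plate factor × bead activity, where activity reflects the antigen's accessible epitopes. Normalizing the whole plate removes the shared factor. Activity, however, belongs to each protein. Over weeks at 4°C, it can rise or fall for less stable antigens, especially biotinylated ones, so no single multiplier restores it.

Activity must therefore be held steady from the start. Coupled beads, including avidin-captured ones, tolerate one freeze-thaw, which leads to this procedure.

1. Immediately after coupling, loading and blocking, suspend each region in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Freeze single-run aliquots at −80°C in the dark. One plate needs 96 wells × 500 beads × 1.25 for excess, or 60,000 per region.
3. After 24 hours, compare thawed and refrigerated aliquots using triplicate serum dilutions. Expect overlapping curves, and couple any failing antigen fresh in small batches.
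4. Thaw and pool one set weekly, never refreezing.

The six-month frozen limit rests on limited experience, so chart freshly thawed control serum for each antigen on every plate.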